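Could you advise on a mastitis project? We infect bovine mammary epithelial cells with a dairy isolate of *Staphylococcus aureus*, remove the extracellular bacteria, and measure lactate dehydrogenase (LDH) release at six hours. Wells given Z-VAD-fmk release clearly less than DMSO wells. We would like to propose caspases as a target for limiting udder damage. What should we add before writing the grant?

Most people would first count intracellular bacteria with and without drug. That misses a bacterial target: Z-VAD-fmk also inhibits staphopain A, a secreted protease that promotes apoptosis-like epithelial death but is unnecessary for invasion or early growth. Its share of the protection inside cells is unknown.

Compare drug and vehicle using wild-type, staphopain A-deficient and complemented bacteria, sampling until the mutant causes measurable lysis. Persisting protection implies another target. Lost protection fits either staphopain inhibition or downstream caspases, so test caspase-knockout cells before building the grant around them.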